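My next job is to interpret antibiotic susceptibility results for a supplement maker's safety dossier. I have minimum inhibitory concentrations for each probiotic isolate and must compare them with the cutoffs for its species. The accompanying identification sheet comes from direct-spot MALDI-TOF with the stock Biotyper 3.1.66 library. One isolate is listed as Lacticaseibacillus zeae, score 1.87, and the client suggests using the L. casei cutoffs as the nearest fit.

The cutoffs depend on the species, and this isolate is probably L. rhamnosus. That is the usual explanation for probiotic L. zeae calls at 1.7–2.0 with this preparation and library, even though L. rhamnosus has numerous entries of its own. I will first request L. rhamnosus PCR with primers excluding L. zeae and L. casei, using those species and L. paracasei as negative controls and L. rhamnosus as the positive. The evidence only justifies choosing that test, so I will select cutoffs after an independent assay confirms the identity.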